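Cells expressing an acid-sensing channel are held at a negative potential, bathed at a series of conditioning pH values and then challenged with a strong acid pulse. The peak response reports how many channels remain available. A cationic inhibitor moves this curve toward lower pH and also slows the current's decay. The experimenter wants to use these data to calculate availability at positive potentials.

Reusing the measured shift can overstate it about fivefold, as it would for amiloride on ASIC3. A simple equilibrium model shows why.

Let the ratio of desensitized to available channels be 10^(n(pH50 − pH)). Normalized current is then 1/[1 + 10^(n(pH50 − pH))]. Drug at concentration c binds available and desensitized channels with dissociation constants KA and KD, lowering the midpoint by

Δ = (1/n) log10[(1 + c/KA)/(1 + c/KD)].

Channels need not open for this to happen. If the site lies within the membrane field, positive voltage expels the cation, both constants rise, and Δ approaches zero. Effects arising outside the field should survive. Consistent with this, amiloride's shift nearly vanishes as block weakens, while its slowing of decay remains.

Therefore, fit control and drug curves at each voltage, with free slopes and matched solutions, and subtract their midpoints. Measure block and decay across voltage independently. Mutations can change the gating equilibria themselves, so inspect drug-free curves before equating a lost shift with lost binding. This model makes a pore contribution plausible without proving the site.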